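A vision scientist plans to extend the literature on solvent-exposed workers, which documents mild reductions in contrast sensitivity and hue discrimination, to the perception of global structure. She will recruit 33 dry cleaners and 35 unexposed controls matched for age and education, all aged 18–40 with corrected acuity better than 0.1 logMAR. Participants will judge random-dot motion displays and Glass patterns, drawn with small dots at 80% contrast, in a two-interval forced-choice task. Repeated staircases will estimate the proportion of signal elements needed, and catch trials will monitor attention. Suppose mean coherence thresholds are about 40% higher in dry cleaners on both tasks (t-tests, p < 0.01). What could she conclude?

My first question is what else separates these groups, and contrast sensitivity is the obvious candidate. The same dots could look fainter to the dry cleaners, so visibility needn't cancel in the comparison. But coherence thresholds improve with contrast mainly near detection, then level off once the elements are easily seen. Even a twofold sensitivity loss, generous for a mild deficit, would leave these dots equivalent to roughly 40% contrast, which should still be on that plateau. With good acuity in both groups, I can't plausibly get a 40% elevation from faintness.

Could the cleaners simply be less attentive? Lapses can inflate staircase estimates on both tasks, but enough of them to produce this difference should show on the catch trials. The two-interval design also limits differences in willingness to report a pattern.

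Provided catch-trial performance is comparable, I think she can conclude that these dry cleaners are poorer at extracting global motion and form from noise, and that mildly reduced visibility is an unlikely explanation. The deficit is not selective for either task. It is consistent with a solvent effect on visual processing, although an occupational comparison doesn't by itself prove the cause or locate the change in the brain.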